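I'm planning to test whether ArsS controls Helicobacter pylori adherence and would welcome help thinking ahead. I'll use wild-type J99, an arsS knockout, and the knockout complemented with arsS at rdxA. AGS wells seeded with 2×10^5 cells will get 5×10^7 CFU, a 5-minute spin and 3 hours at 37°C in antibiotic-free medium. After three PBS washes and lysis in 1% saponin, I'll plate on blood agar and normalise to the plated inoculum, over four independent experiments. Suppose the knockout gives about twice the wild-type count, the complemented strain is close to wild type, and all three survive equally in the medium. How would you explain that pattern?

Your strongest alternative explanation is phase variation. Making a knockout means picking a colony, and adhesins such as SabA can differ between colonies through changes in repeat length. That could produce a twofold difference, but a complement made from that knockout should inherit the altered repeat and stay highly adherent. Its return to wild-type levels would require a second, coincidental change, which is unlikely. The rescue also argues against a polar effect.

I also considered whether the counts reflect recovery more than binding. However, normalising to the plated inoculum handles dosing differences, survival in the medium is equal, and there is little reason to expect the knockout to withstand saponin twice as well. Internalised bacteria will be counted too, but they are normally a small minority.

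I would read the pattern as showing that ArsS restrains J99 adherence to AGS cells under these conditions. The likeliest mechanism is that ArsS, by phosphorylating ArsR, represses adhesin expression, so deleting it increases binding and restoring it reverses that. SabA is the leading candidate, although these counts don't identify the adhesin. To test that, measure sabA expression in all three strains and see whether deleting sabA abolishes the knockout's advantage.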